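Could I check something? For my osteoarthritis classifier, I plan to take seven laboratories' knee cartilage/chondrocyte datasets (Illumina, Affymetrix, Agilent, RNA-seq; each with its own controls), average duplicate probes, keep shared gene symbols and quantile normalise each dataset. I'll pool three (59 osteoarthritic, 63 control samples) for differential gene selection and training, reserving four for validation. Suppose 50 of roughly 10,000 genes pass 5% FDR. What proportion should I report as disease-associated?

Let's write one gene's measurement as baseline plus disease effect plus laboratory effect plus noise. Quantile normalising each dataset aligns its own samples, but leaves the laboratory term intact. Even matching distributions across datasets would leave gene-specific offsets, because probes and sequencing respond differently to the same transcript.

How much does that matter? As a rough illustration, take a disease effect of 0.5 log2 units, a within-study standard deviation of 0.5 and a between-study spread of 2, which is plausible across platforms. With 59 versus 63 samples, we would get a t statistic near 5.5 after accounting for study, but only about 1.3 after simple pooling. A convincing gene disappears.

Having controls in every dataset makes this repairable, provided we compare within studies. If case proportions differ between studies, pooling also lets laboratory offsets masquerade as disease, and the FDR adjustment cannot protect us from that. Validation might expose false hits, but won't recover genes we never selected.

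So we shouldn't report 0.5% as the disease-associated proportion. It is the fraction passing this particular analysis, and probably a substantial undercount. We should plot principal components, expecting clustering by laboratory, then refit appropriately logged data with study as a covariate, or combine within-study effects by meta-analysis. The four validation datasets stay out of that fitting. We can then report the new fraction as shared genes detectably differentially expressed at 5% FDR, most likely well above 50 genes.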